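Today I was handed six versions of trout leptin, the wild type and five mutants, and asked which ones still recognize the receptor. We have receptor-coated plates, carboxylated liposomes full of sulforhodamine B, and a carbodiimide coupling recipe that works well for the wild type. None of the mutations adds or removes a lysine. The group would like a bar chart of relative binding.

Reusing that recipe is tempting, but matching lysines won't guarantee matching conjugates. Other residues probably influence coupling yield and orientation, so an active leptin could give me an empty bar.

I need one defined anchor. I'll put an identical Avi-tag on all six, at an end clear of the receptor site, biotinylate with BirA, clear the free biotin, and verify labeling. Each then goes onto the same neutravidin liposome stock at equal molarity, no higher than the titration optimum. Any blank from random coupling stays marked as a possible artifact until retested this way.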